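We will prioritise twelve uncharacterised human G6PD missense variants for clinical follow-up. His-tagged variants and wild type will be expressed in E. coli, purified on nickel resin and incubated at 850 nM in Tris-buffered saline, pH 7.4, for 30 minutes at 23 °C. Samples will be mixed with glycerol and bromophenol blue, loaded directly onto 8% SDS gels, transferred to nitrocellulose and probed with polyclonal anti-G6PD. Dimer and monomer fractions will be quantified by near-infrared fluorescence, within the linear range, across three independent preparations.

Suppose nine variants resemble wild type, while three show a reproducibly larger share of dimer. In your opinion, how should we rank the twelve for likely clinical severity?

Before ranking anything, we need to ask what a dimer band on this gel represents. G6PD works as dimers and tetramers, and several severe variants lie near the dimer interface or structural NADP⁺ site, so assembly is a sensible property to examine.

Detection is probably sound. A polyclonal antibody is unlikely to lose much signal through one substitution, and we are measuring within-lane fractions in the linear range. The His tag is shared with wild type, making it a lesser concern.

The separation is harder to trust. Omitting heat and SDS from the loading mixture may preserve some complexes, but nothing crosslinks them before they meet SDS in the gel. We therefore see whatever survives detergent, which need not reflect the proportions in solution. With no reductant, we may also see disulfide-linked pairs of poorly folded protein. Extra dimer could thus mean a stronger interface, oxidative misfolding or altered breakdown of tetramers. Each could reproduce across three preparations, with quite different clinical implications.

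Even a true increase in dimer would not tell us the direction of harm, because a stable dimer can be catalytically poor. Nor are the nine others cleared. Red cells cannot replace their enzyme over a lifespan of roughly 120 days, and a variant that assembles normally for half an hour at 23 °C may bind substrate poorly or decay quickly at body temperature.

What we still need to know is how healthy and harmful variants behave under this handling. Reasoning cannot supply that, and the answer comes from a small body of experimental data on G6PD in these gels. Active enzyme runs mostly as monomer, whereas severe variants that bind structural NADP⁺ poorly tend to persist as a slow, dysfunctional dimer. Of our possible readings, a defect is therefore the one to favour, although laboratories' results are mixed and we should verify it.

We should put the three dimer-rich variants first, as provisionally the most severe, and leave the nine tied without calling them benign. We should score the bands near 116 kDa separately to see whether the excess lies in the slowest one, then measure specific activity against wild type. A marked loss in the three would support the ranking.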